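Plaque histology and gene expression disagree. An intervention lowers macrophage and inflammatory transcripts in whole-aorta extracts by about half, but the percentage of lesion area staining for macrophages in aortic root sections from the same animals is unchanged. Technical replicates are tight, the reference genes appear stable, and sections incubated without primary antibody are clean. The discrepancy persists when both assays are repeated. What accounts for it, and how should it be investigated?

Most likely both results are right, because they have different denominators. Whole-aorta transcripts reflect macrophages relative to the entire vessel, whereas percentage staining describes plaque composition. Half as much plaque with the same composition would produce exactly this pattern.

Check this first by calculating absolute lesion and macrophage areas per animal from the existing images, at matched distances from the valve. If both fall by about half, the discrepancy is resolved.

If neither falls, suspect a regional difference. Root lesions develop early and may respond less than those in the arch or descending aorta. Stain any remaining arch or brachiocephalic tissue, or measure en face lesion coverage in spare aortas.

If your stain was Mac-2 (galectin-3), it labels only a subset of plaque macrophages. Treatment can raise that share, leaving staining level while total numbers fall. Co-stain spare sections with CD68 to measure the total, and compare the Mac-2-positive fraction between groups.

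Next, consider adventitia and perivascular fat, whose macrophages enter the extract but not the lesion outline. Score adventitial staining and run Adipoq on the existing cDNA to detect unequal fat trimming.

Finally, expression per cell may have fallen, or the stain may include smooth muscle cells, which can express CD68 and Mac-2. Inflammatory transcripts falling further than Cd68, Adgre1 and Csf1r would suggest reduced activation, while PU.1 co-staining checks myeloid identity.

If it remains unresolved, use in situ hybridisation on spare root sections to compare RNA and protein in the same place, or flow cytometry with counting beads in the next cohort.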